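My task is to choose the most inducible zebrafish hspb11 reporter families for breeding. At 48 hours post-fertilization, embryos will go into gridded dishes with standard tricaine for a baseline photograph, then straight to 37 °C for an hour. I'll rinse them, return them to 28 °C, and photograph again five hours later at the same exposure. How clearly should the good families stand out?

Something introduced for the camera's sake will still be acting while the trait I'm ranking develops. Measuring aids can suppress the very behavior under comparison, and giving them to everyone doesn't rescue the ranking. Among squid symbionts, the strain that ordinarily builds the biggest clumps forms small, scattered ones when carrying a signalling sensor, possibly because it makes so much sensor protein.

Here the anesthetic from the first photograph carries over into the incubator. My best families could look as poor as the worst, and I'd discard useful stock.

Indeed, I should expect no clear induction. This reporter apparently responds to the extra muscle activity caused by mild heat, and tricaine confined to the heating hour is enough to cancel it. I'll drop the first photograph and use unheated siblings as the baseline, with 20–30 embryos per family at each temperature. All will stay unanesthetized, with room to wriggle, until I immobilize them for the final image.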